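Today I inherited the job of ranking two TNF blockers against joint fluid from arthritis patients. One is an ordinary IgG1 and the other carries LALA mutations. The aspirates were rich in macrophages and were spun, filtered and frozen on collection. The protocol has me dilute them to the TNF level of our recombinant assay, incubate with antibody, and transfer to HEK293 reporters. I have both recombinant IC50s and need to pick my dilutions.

Normally I would reuse the soluble IC50s, a habit that fails when live CD64-positive producers share the reporters' well. There, continuing secretion can push a LALA IC50 up about tenfold, while receptor-bound IgG1 roughly holds its value. My samples lost their macrophages at collection, though, so this remains a premixed assay with a fixed amount of TNF.

I will start each antibody at 100 times its known IC50, dilute threefold through ten points, and include fluid-only controls. Then I can rank the fitted IC50s directly, with no Fc adjustment.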